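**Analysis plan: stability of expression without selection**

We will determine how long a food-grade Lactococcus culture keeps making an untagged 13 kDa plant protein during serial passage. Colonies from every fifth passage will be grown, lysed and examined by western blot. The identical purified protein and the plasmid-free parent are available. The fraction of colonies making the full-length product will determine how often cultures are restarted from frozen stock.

Every gel, including the first, will carry purified protein mixed into parent lysate before sample buffer, with growth conditions, cell equivalents and band intensity matched to the tests. Colonies will count as positive when their band aligns with this reference and is absent from unspiked parent.

Lysate can slow small proteins, so scoring against pure protein could misclassify producers and understate stability. Because that evidence comes from one other protein and gel system, we will also run pure standard to measure any shift, setting the alignment tolerance from repeat gels.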